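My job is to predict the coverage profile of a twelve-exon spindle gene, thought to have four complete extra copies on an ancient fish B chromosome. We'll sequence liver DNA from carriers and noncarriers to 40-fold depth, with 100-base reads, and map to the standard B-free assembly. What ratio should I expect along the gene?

Thin noncarrier coverage can inflate ratios, but 40-fold should be ample.

What bothers me is that presence will be judged by one signature, which a variant could lose while still being there. Some peptide β-sheets lack their standard X-ray peak, possibly through different packing, and get declared absent. My signature is alignability. Conserved exons should give R near three, since extra copies equal about 2R − 2. Old introns may align so poorly that their ratio sinks toward one, though I can't predict how far. We could end up abandoning a correct model in favour of retrocopies.

I'll state in advance that exon-only excess would not establish retrotransposition. To decide, I'll request long reads from both groups and look for excess across heavily substituted introns. Since genomic aligners can miss genuine retrocopies, I'll also run candidate reads, including clipped and unmapped ones, separately through splice-aware GMAP and look for directly joined exons.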